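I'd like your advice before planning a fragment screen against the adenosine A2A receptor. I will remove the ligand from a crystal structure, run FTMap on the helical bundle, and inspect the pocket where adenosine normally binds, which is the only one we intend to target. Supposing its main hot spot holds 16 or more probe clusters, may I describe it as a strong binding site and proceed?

You may. The 16-cluster threshold causes trouble in GPCRs when it is used to reject allosteric pockets, because a sizeable minority of real ones score below it. You are asking about the orthosteric pocket, and about a count that meets the threshold. Wrongly rejected low scores give you no reason to doubt a high one.

Overlay the removed ligand on the map to confirm that the hot spot lies in the adenosine pocket, then read its count. At 16 or more, report a strong binding site and go ahead with your fragment screen.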